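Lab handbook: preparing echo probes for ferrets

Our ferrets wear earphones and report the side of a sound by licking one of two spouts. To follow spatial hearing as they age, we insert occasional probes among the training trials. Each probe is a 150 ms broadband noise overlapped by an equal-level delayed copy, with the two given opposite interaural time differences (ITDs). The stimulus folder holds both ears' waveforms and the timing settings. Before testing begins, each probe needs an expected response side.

1. Check whether level differences agree across the full spectrum, because this decides the prediction. For delay D and ITD magnitude T, plot 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other against frequency f.

2. Enter the lagging side when D equals T, since that ear is never weaker. Enter the leading side at longer delays, up to a few milliseconds, where the curves repeatedly trade places. Do so even if 500–750 Hz strongly favors the lag, because alternating differences seem to pull very little overall.

3. Examine timing during rising envelopes, since long-term phase conceals the overlap's bias toward the lead. Apply gammatone filters from 0.2 to 1.5 kHz and extract Hilbert envelopes and phases. Divide interaural phase by 2πf to obtain momentary ITDs.

4. Standardize each envelope's slope over the overlap to get z. Weight the ITDs by the product of both ears' 1/(1+exp(−z)), which emphasizes rises. Average histograms across bands and about 100 noises to steady their shift and skew.

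5. Pilot every delay and reward either probe response. These expectations come from humans at one ITD, and the weighting is only a plausible model, so ferrets may differ.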